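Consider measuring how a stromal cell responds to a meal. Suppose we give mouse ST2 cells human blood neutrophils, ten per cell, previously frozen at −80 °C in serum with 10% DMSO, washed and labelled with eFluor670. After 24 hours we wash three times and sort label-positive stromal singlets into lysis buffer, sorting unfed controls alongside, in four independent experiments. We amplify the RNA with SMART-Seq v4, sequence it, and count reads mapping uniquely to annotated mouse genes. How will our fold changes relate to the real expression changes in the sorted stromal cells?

Our fold changes should closely reflect the real changes in relative transcript abundance in the sorted stromal cells, with the usual extra noise for weakly expressed genes.

We might wonder whether RNA from the meal is being counted as stromal RNA, since only the fed samples contain it and some human reads can align to conserved mouse genes. For that to matter, neutrophil RNA would have to make up an appreciable share of the library. Neutrophils are very poor in RNA, with roughly tens of times less than a cultured stromal cell. Freezing, thawing and a day of dying and being digested degrade much of that, and washing and sorting remove free corpses. Oligo-dT priming then favours intact polyadenylated transcripts, and most surviving human reads will differ too much from mouse sequence to be counted. We are left with a small fraction of a small input.

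Both groups undergo the same sorting and amplification, so gene-specific biases largely cancel. We can compare them, paired across the four experiments, and read the differences as the stromal response.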